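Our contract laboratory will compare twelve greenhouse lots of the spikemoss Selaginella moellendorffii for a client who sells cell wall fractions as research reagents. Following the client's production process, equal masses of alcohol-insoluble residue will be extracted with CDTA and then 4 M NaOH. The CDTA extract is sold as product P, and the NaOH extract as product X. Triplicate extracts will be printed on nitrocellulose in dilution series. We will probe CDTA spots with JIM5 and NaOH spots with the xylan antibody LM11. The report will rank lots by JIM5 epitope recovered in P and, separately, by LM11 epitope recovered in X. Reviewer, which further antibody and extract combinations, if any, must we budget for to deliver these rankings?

My first instinct with sequential extraction is to ask where else each epitope ends up. Some homogalacturonan will resist CDTA and emerge in NaOH, and a little xylan may come out early. If I were ranking total wall content, differences in extractability could mislead me, and I would want both antibodies on both extracts. Here, though, each extract is a product made by the client's own process. JIM5 epitope that misses P is not recovered in P, so measuring it elsewhere cannot alter that ranking. The same holds for LM11 and X.

Does the chemistry undermine either pairing? JIM5 recognizes partially methyl-esterified homogalacturonan, and strong alkali would change that pattern, but P is collected before the alkali step. NaOH also strips acetyl groups from xylan, which generally leaves the backbone accessible to LM11, and that deacetylated material is what the client sells. Other pectin antibodies would describe other epitopes, which the report does not promise.

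I also consider whether a lycophyte is an awkward source. Selaginella walls contain both homogalacturonan and xylan, so neither probe is misplaced. Mannan may be plentiful in X, but quantifying it would address purity. Could accompanying polymers mask the xylan? That is chiefly a concern in intact walls, and is much less compelling after pectin removal, solubilization and dilution.

That leaves the blot itself. Saturation or competition for nitrocellulose could compress differences between lots, but the dilution series allows comparison where signal tracks loading, and triplicates show whether neighboring lots are distinguishable. Equal starting masses give a common basis for recovery. Because the rankings are separate, the two antibodies' different affinities never enter the comparison.

No further antibody and extract combinations need budgeting. Run JIM5 on the CDTA extracts and LM11 on the NaOH extracts as planned. I am confident these two pairings support the rankings you have been asked to deliver.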